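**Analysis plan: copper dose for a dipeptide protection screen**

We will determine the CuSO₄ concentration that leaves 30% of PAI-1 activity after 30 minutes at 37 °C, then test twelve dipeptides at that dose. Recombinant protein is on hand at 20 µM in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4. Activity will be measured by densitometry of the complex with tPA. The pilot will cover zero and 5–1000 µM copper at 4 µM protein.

The dose will come from reactions containing 100 mM ammonium sulfate. Using storage buffer throughout would suppress inactivation, raising the expected midpoint from roughly 150 µM copper to beyond 1000 µM. Stock will stay cold in high salt and be diluted fivefold immediately before challenge, with the diluent made up to give final concentrations of 50 mM MOPS and 100 mM ammonium sulfate. We will normalise to incubated copper-free controls and interpolate 0.30 against log dose. Because those midpoints are provisional, a parallel 250 mM series will check that dilution restores sensitivity.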